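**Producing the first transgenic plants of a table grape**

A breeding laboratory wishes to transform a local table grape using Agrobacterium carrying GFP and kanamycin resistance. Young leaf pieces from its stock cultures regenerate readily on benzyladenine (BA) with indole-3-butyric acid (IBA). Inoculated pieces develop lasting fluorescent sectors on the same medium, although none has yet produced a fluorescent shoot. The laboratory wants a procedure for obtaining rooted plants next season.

Screen the shoot medium afresh on inoculated explants under selection, changing which auxin it contains as well as how much. Ordinary regeneration can greatly overstate transgenic recovery, for reasons that remain unknown. Indole-3-acetic acid (IAA) may succeed where raising IBA does nothing.

1. Retain the best basal medium and explant type. Begin with an OD600 of 0.8 and 72 hours of co-cultivation, adjusting for persistent fluorescence with little necrosis.
2. Combine BA at 1.5, 2.0, 2.5 and 3.0 mg/L with each auxin at 0.1–0.5 mg/L. Use increments of 0.1, because larger jumps can skip the effective dose. If leaves are scarce, test 2.5 mg/L BA with 0.4 mg/L IAA, neighboring doses and a small original-medium control.
3. Allow 3/p explants per treatment for a 95% chance of at least one success at rate p. At 2%, that means 150. Divide them among at least four plates and across infection batches.
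4. Maintain each hormone combination from preculture through shoot formation, without returning to the old recipe. After co-cultivation, wash with timentin, then culture with 150 mg/L timentin and 50 mg/L kanamycin. Transfer fortnightly and verify that selection suppresses uninoculated controls.
5. Compare independent GFP-positive shoots per inoculated explant. Where only callus fluoresces, try a different auxin before strengthening infection.
6. Try two weeks of darkness followed by about four of light to form buds. Elongate stunted buds on the explant for about five weeks in darkness, then root under selection with 0.05 mg/L naphthaleneacetic acid. Most shoots may be lost.
7. Verify plants by transgene PCR, negative vir PCR and Southern blotting. Report them separately from buds, and expect about 2% of explants at best to yield one.

These doses rest on sparse evidence from a single cultivar, and the exact optimum is less certain than IAA's advantage there. Repeat the screen for each genotype unless its customary medium already delivers transgenic shoots.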